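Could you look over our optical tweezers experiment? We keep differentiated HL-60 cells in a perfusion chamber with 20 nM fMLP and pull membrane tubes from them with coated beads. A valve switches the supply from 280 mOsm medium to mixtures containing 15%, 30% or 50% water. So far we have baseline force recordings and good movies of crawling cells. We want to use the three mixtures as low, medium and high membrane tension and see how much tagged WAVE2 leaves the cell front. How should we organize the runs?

Extend the range first, because all three mixtures may leave tension at baseline. Your strongest reaches 140 mOsm, where stimulated HL-60 cells can compensate well enough to keep both their tether force and their fronts. Expect force to climb and polarity to collapse by about 70 mOsm. The transition has not been located, small or brief rises at milder doses remain possible, and not every lab sees this buffering, so test it in your chamber.

1. Prepare reservoirs at 280, 140, 105 and 70 mOsm. For medium volume V and target osmolarity C, add V(280/C − 1) of water. Bring each to 20 nM fMLP.
2. Film each switch, including a switch to undiluted medium as a flow control. A surviving leading edge suggests that the cell is still compensating.
3. Calibrate the trap and pull tethers from each cell before the exchange and about five minutes after it. Stop the flow and hold the tether at a fixed length. Force is trap stiffness times bead displacement. Make sure the trap remains linear beyond about 60 pN.
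4. Discard multiple tethers. Use fresh pulls lasting no more than 15 seconds, since actin grows into older tubes.
5. Calculate apparent tension as T = F²/(8π²B), where F is the static force and the bending rigidity B is assumed constant at 2.7 × 10⁻¹⁹ J.
6. Adopt the weakest dilution that consistently raises force above each cell's own baseline. Plot WAVE2 against measured tension.

At a working dose, WAVE2 should leave the membrane, and Akt S473 phosphorylation should rise in parallel samples. So much water also disturbs other processes, so confirm the WAVE2 result with a 40% radial substrate stretch in normal medium. Cells plated on an already stretched substrate are the control.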